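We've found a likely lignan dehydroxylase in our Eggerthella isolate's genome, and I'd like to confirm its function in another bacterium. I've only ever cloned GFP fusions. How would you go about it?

I'd express it with its accessory genes in Gordonibacter urolithinfaciens, a genetically tractable relative, because these molybdenum enzymes are usually inactive in E. coli. First check that your isolate converts the lignan and the host doesn't.

Request a cumate-inducible shuttle vector and electroporation protocol from a lab working on these organisms. Assemble the construct in E. coli as you would a GFP fusion, but include the partner subunits and their cluster's whole accessory set, keeping ribosome binding sites and signal peptides intact. Even irrelevant-looking genes can be essential, so ensure all are transcribed. If several dehydroxylases lie in tandem, look for shared accessory genes at one end, which the lignan may not induce. Build a natively regulated version as a benchmark.

Grow transformants anaerobically at 37 °C with inducer, about 10 mM formate and 100 to 500 µM lignan. Follow product by LC-MS for three days alongside your isolate, empty vector and sterile medium.

If nothing appears, try a nonconverting Eggerthella strain as host, and check by RT-qPCR that the lignan induces your candidate in the isolate.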